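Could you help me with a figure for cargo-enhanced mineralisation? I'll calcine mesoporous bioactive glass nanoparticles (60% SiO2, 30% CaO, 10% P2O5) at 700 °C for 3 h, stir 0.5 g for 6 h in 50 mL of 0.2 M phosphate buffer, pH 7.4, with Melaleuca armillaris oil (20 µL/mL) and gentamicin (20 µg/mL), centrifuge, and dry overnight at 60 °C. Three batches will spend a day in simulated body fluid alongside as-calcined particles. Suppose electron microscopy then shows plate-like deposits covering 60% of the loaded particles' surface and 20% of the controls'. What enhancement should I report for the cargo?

The tempting figure is 60 over 20, or threefold, but I first need to ask what else happened to the loaded particles. They spent six hours in 0.2 M phosphate and were then dried warm, while the controls came straight from calcination.

That buffer is a reactive medium for this glass. Mesoporous bioactive glass releases calcium quickly, and the buffer has about 200 times the phosphate of simulated body fluid. Half a gram at 30% CaO contains roughly 2.7 mmol of calcium, and 50 mL of buffer supplies 10 mmol of phosphate, more than enough to precipitate all of it. At pH 7.4, I would expect calcium phosphate to form on the particles during loading, with or without cargo. Drying without a wash would also leave phosphate salts behind to react later.

Could that account for 40 percentage points of coverage? I think it easily could. A thin surface layer needs only a fraction of that calcium. The loaded particles would enter simulated body fluid already bearing mineral, possibly the plates themselves, and seeded for further growth, while the controls must nucleate from scratch. By comparison, there is just 1 mg of gentamicin in the whole batch, and the oil has no obvious means of promoting apatite and might even hinder wetting. Three batches would simply reproduce the same difference in treatment.

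I wouldn't report any enhancement for the cargo from this comparison. I could say that coverage was 60% after the whole loading procedure and 20% without it, most likely because of phosphate pretreatment. To isolate the cargo, I would take control particles through identical buffer, stirring, centrifugation and drying without oil or gentamicin, then examine both groups before and after simulated body fluid, using diffraction or infrared spectroscopy to identify the deposits. Only the gain beyond that buffer-only control belongs to the cargo, and it may be zero or negative.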